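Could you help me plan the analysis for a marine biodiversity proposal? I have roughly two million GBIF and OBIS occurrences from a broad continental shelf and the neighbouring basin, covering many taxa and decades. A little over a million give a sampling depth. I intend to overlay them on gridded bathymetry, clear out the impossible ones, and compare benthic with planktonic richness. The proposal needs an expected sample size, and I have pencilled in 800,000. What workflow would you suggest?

Pencil in nearer 500,000 for now. If "impossible" means deeper than the matching pixel, a shelf-heavy compilation can lose around half of its depth-bearing records, with the shelf taking most of the damage. Your benthic group might then be just 5% or so of what remains. Not every lab finds this, so put a random sample through the plan below and use that figure in the proposal.

Start with a broad screen. Pick a meaningful contour, such as a 500 m shelf break, and exclude occurrences that lie on its shallow side yet report a depth beyond it. Expect only a few per thousand to go. Errors within either zone will pass unnoticed.

Use coordinates to assign zones to the occurrences with no depth. With a flag attached, they belong in your overall richness and coverage analyses.

Now make the pixel comparison. Taking both depths as positive downward, subtract seafloor depth from sampling depth to get d, and base a tolerance t on the depth accuracy your sources report. Call d < −t planktonic, |d| ≤ t benthic, and d > t below the seafloor. List coastal points that have no pixel as a fourth category.

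Set the below-seafloor group aside without deleting it. Many could be sound bottom samples nudged over the line by small errors, although that explanation has not been tested.

Then investigate the group with a map and with tables by source, station, decade, and depth zone. Slight excesses hint at grid resolution, whereas big or repeated ones hint at faulty metadata. Show how the totals respond to t, but do not promise reviewers that relaxing it will restore your sample. Look up some unmistakable bottom dwellers too, because these positional labels can make benthic knowledge look poorer than it is.

Above all, present the contour loss and the pixel loss as two figures. They answer different questions and can differ a hundredfold.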